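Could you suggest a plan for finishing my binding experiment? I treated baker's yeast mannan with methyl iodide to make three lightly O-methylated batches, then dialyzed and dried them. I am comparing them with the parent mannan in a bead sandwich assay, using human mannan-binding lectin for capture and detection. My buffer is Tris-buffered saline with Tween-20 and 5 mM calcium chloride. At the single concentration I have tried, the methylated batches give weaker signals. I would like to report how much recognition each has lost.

Your usual buffer is suitable, and what you need now is a full titration.

The buffer would be a concern if you had added carboxylates, as TEMPO oxidation does. For that kind of mannan, 5 mM calcium can exaggerate the loss of binding, and 30 mM or more can recover part of it, so both polymers must be compared across a calcium series. Your modification turns hydroxyls into methyl ethers, which are uncharged. It creates no new anionic groups to associate with calcium or need screening, so you can proceed as usual.

1. Prepare 20 mM Tris, 150 mM NaCl, 0.1% Tween-20 and 5 mM CaCl₂ at pH 7.4. Use it throughout capture, washing and detection.
2. Make stocks of all four polymers by dry weight, and confirm that each dissolves completely.
3. Run replicate twofold dilutions from 100 ng/mL in the same session. Native mannan can saturate the readout at a few ng/mL, so continue well below that. Start higher for any batch that barely responds.
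4. Include blanks without polymer and subtract their signal. Confirm that EDTA in excess of calcium abolishes binding.
5. Choose a signal on the rising, unsaturated part of every curve, and interpolate the concentration of each polymer that gives it.
6. Divide each methylated concentration by the parent concentration. A ratio of ten would mean that ten times as much material is needed for the same response. Report this ratio with its uncertainty, the buffer and the degree of methylation.
7. Check molar mass by size-exclusion chromatography with light scattering, in case the treatment also shortened the chains.

If the titrations confirm the weaker response, read it as a loss of recognition caused by the treatment. Describe it as relative activity in this assay, since a sandwich signal combines capture and detection and does not give affinity per residue.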